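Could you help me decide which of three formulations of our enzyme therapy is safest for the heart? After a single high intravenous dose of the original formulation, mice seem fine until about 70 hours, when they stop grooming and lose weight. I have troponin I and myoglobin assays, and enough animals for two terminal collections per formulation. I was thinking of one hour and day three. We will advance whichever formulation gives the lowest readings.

Spend your two collections on about 24 and 48 hours. Leakage from the heart can start after your first proposed bleed, run high while the mice seem fine, and end before they sicken, leaving damage behind. Your ranking could then reflect nothing but baseline noise.

Bleed each formulation's vehicle controls at the same hours by the same route, preferably avoiding cardiac puncture. If more mice become available, add 6–8 hours. Compare troponin with vehicle at each time, using myoglobin only as support because skeletal muscle also releases it. Favor a formulation that stays low at both times, since one low value could mean that release has merely shifted.

Before advancing it, examine glutaraldehyde-fixed heart by electron microscopy. Ordinary histology may miss the same injury that a badly timed bleed does.

This schedule has a narrow evidence base and may not suit your enzyme. Troponin subsides after 36 hours in some hands and remains high at 48 in others, so check with a small time course of the original formulation if you can.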